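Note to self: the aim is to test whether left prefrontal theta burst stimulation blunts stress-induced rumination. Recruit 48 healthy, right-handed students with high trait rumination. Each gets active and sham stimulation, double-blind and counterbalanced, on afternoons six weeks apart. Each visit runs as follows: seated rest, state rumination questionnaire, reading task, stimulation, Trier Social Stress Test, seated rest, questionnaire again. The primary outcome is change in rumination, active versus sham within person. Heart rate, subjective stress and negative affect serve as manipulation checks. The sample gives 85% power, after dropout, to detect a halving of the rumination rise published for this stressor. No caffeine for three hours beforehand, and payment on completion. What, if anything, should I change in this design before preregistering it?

Going through a visit in order, the opening rest gives habitual ruminators time to brood, and the questionnaire may draw their attention to it. Both happen under active and sham conditions, though, as does the reading task, so they should not create a treatment difference. Three hours without caffeine is unlikely to cause much withdrawal, and afternoon testing limits daily variation.

Stimulation also produces scalp discomfort, which people can compare across visits. That is a risk to blinding, but a convincing sham should limit it. Neural effects of a single session should be long gone after six weeks, and payment on completion mainly encourages people to return.

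The Trier test, however, also teaches people what the Trier test is. They return knowing that the panel stays cold, that arithmetic follows the speech, and that nothing comes of performing badly. Rumination feeds on unresolved questions about what went wrong and what others thought, so I would expect a smaller rise the second time. Six weeks will not erase that knowledge. Your manipulation checks could still pass, since speaking can be stressful without leaving much to dwell on.

Counterbalancing cancels a simple order effect, but it cannot restore a response that is no longer there to blunt. Your power calculation effectively assumes the published rise at both visits. If the second rise were half the first, and stimulation halved each, the average effect would be three quarters of what you planned for. With unchanged variability, power would fall to about 60%, making a null result hard to interpret.

I would switch to randomized parallel groups with one stress exposure each, adjusting for baseline rumination, and recalculate the sample, accepting that it will be substantially larger. As a precaution, exclude anyone who has done the Trier test before. I am fairly confident that repetition makes your current power estimate optimistic, though much less sure by how much.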